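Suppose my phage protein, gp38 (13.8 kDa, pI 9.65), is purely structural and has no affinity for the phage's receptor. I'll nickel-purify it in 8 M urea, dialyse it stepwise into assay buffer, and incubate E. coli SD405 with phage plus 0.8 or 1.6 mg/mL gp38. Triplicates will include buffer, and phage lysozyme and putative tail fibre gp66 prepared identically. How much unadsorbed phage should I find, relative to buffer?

My first thought is that gp38 might lyse cells, leaving fewer to adsorb phage. With first-order adsorption, even raising free phage from 10% to 20% would require losing roughly 30% of the adsorbing surface. A structural protein is unlikely to do that during a short incubation, and debris often still binds phage. Even the lysozyme should be largely excluded by an intact outer membrane, provided I avoid EDTA and chloroform.

Next I consider charge. At roughly 60 to 120 µM, a basic protein, presumably His-tagged, could stick to the anionic cell surface without recognising the receptor. However, it would need to cover much of that surface tightly enough to exclude phage. A pI of 9.65 may mean only a few net charges on a protein this small, and ordinary salt and magnesium weaken such binding. I would worry mainly in very dilute buffer. The lysozyme, if similarly basic, helps check this.

Then there is what the preparation carries along. Thorough dialysis should leave urea, imidazole and nickel too dilute to matter. Aggregates or host envelope fragments could trap phage and lower the count, but denaturing washes and a clarifying spin should remove most of them. Incubating phage with protein but no cells would reveal any loss.

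I therefore expect about the same unadsorbed phage as with buffer, a ratio near 1 at both concentrations, with no convincing dose response. Lysozyme should behave likewise, while gp66 should raise free phage only if it refolds properly and binds the receptor.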